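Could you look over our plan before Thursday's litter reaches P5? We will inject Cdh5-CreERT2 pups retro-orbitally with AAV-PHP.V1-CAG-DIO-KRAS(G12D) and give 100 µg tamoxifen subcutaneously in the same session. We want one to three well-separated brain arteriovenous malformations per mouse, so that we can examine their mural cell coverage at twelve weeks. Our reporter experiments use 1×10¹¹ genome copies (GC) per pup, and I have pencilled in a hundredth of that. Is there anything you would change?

Cut the dose to about 3×10⁷ GC per pup. Reporter doses aim to reach cells everywhere, whereas a few malformations need only rare initiating events. Your 1×10⁹ GC would give nearly 60 lesions per brain and cost you animals before twelve weeks. Work back from the count you want: on your P5 schedule, dose ≈ mean lesions × 1.6×10⁷ GC, so two lesions need roughly thirtyfold less than you planned. This rule rests on little data and titres vary, so first check counts and survival with your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC.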